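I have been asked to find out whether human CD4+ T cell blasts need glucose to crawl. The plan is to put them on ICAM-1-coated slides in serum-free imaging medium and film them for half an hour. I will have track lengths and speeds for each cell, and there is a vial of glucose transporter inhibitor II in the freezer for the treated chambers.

Most people would pick a gentle dose and read slower crawling as a need for glucose. But my movies cannot tell me which pathway changed. In these cells, briefly treated without serum, inhibitor II increases oxygen use at 1 µM and decreases it from 12.5 µM, below the 25 µM that stops glycolysis. Borrowing WZB117 would not solve this, since it reduces respiration at 1 µM and needs 100 µM for a full block. Labs don't all agree, so I need measurements on our blasts.

I'll book the flux analyzer and take baselines with 1 mM glutamine but no glucose, serum or bicarbonate. Separate wells get vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 24 minutes. Then come glucose to 1 g/L and, to confirm glycolytic acidification, 2-deoxyglucose to 4.5 g/L.

I want living cells, little glucose-driven acidification, and oxygen use that matches vehicle before glucose and is at least as high afterwards. If a dose achieves that, and holds up under my imaging conditions, I'll film with it. Otherwise I'll try filming with glucose removed and then restored.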